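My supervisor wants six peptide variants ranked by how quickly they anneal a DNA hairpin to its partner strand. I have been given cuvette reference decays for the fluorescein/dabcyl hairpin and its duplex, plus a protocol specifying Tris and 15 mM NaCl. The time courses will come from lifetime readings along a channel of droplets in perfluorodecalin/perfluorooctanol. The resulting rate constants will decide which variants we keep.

The ranking depends on those references describing DNA inside droplets, and at 15 mM they may not. Low salt can skew hairpin decays in this carrier without affecting cuvette readings, which would bias my fitted rates. I will switch every inlet to 150 mM NaCl, rerecord the references, and confirm that each peptide still binds. Because that value comes from just one system, I will require matching droplet and cuvette decays, with and without peptide, adding more salt if needed. Only then will I fit rates.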